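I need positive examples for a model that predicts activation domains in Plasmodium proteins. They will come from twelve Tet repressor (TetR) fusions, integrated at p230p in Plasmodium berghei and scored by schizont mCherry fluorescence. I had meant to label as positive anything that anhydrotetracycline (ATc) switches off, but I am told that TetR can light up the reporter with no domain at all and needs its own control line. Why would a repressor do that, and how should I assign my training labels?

The mechanism is unknown. The signal is not operator-independent promoter leak, and operator-bound TetR itself likely drives it, though that has not been tested directly.

The effect itself is established. In P. berghei schizonts, TetR alone can give about as much signal as a fusion that ATc shuts off, while other fusions exceed it. The drug releases the entire protein in both cases. Your original rule could therefore teach the model that irrelevant sequences are activators.

The control is informative whatever the cause. Build a single-copy TetR-only line at p230p with the same driving promoter and reporter, and clone it by limiting dilution. Run it beside the fusions and wild-type, no-operator and constitutive reporter controls, with and without ATc. Across three independent experiments, compare each untreated fusion's mean schizont fluorescence with untreated TetR alone.

Do not turn ties into negative examples, since a scarcer fusion could carry an active domain and still only match the control. Leave those domains unlabelled, and use as positives only the ones significantly above TetR alone.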